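Dear student,

When is a buffer also a treatment? Yeast researchers face this with Candida mutants that cannot make trehalose, which die in the saline used to dilute them for counting, probably from osmotic shock. Replicates can agree beautifully while the survival estimate is wrong. Whenever handling affects one group more than another, the comparison partly measures the handling. Now to your plan.

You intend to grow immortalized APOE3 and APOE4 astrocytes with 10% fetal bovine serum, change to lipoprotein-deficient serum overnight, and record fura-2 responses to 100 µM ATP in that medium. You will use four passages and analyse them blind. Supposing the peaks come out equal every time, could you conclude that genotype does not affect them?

Your overnight medium, like that diluent, is shared by both groups without being neutral to both. No cells need die for this to matter. In your lines, removing serum or just its lipoproteins raises APOE3 peaks to APOE4 levels, while APOE4 barely responds. The shift takes only 2-5 minutes and persists overnight in serum-free medium with B27, so it probably lasts in your medium too. Lipoproteins are probably responsible, though the evidence comes from depletion alone. Equal peaks would establish equality only after withdrawal, and you would miss a roughly 2.5-fold difference in complete serum.

Make 10% complete serum your main condition, including washes, perfusate and ATP. Keep depleted serum as a separate arm, return some of those coverslips to complete serum for five minutes, and test whether the genotype difference depends on the medium.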